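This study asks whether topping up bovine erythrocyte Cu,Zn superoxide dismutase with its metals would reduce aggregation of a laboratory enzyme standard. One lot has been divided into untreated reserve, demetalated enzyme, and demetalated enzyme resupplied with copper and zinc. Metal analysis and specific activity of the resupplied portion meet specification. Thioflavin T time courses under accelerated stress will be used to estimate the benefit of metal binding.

Meeting specification will not be taken as evidence that the portions differ only in metal. The bovine enzyme has a free cysteine, which added copper might irreversibly oxidize without affecting either test. Reconstituted human SOD1 can resist conditions that aggregate its cell-metalated counterpart, so a two-arm comparison could overstate the benefit.

1. The untreated reserve will enter every run as the essential control. Its copper and zinc will be measured.

2. Each portion will be labeled at 0.5 mg/ml with 3 mM newly dissolved 5 kDa maleimide-PEG in 1% SDS (pH 7, 37 °C, three hours). Upward shifts on SDS-PAGE will be scored against the reserve, since a buried cysteine may react only partly. A variant without the free cysteine will be the negative control. If the reserve barely labels, the count will be considered uninformative.

3. Any decline in labeling will trigger intact mass analysis for gains of 32 or 48 Da. We will also reduce an aliquot, remove the reductant and relabel to assess reversibility.

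4. A pilot will identify stress that aggregates the reserve. It will start from conditions for the human enzyme: shaking with a Teflon bead at 37 °C, either at pH 3 with 1 M guanidine or at pH 7 with 0.1 M TCEP. Human lag times of roughly 10 to 35 hours may not transfer. All portions will then run together.

5. Resupplied enzyme will be demetalated again and stressed identically.

Inhibition will be assigned to binding only if thiols are maintained and step 5 brings aggregation back. In every other case, the primary comparison will be reserve versus demetalated enzyme, with occupancies stated. Interim reports will describe flat traces as no fluorescence increase over the observed period, noting that binding has not been separated from modification. Oxidation will not be named as the cause, since the evidence for that is correlational.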